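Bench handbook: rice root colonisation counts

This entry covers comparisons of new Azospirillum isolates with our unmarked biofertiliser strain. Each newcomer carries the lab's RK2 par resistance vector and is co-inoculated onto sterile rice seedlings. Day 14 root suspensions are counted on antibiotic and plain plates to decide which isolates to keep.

1. Grow every marked isolate alone on rice without antibiotic until day 14, because wild strains may lose even par-stabilised plasmids.
2. Plate nonselectively and patch at least 100 colonies onto antibiotic. The resistant fraction, r, shows how much of the strain selective plates detect. Near 100%, accept the counts.
3. Otherwise, fingerprint sensitive colonies from mixtures, because plasmid-free cells pass for competitors and make good isolates look weak.
4. If fingerprinting is unavailable, divide resistant counts by r before subtracting from totals. This approximately corrects both strains' counts.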